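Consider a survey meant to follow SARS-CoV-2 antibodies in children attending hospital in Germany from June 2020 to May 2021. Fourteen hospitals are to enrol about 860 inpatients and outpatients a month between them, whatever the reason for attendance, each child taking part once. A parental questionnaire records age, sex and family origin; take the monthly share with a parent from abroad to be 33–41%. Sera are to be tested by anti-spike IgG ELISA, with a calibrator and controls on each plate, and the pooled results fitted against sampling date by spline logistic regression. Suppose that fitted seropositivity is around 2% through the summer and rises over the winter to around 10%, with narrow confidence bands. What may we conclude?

A pooled curve can move because antibodies become more common or because the children being sampled change. Family origin is one candidate, since exposure may differ between households. Its monthly share varies by only eight percentage points, however. Even if seropositivity differed by ten points between the groups, that would shift the pooled result by 0.8 points, a tenth of the observed rise. Changes in age or hospital mix face a similar limit: moving a fifth of recruitment between groups ten points apart would produce only two points.

Enrolling children regardless of their reason for attendance also admits some who came because of COVID-19 or its inflammatory complications. To explain the rise, these would have to supply about 70 additional positives among 860 children every month. Such presentations were a small part of paediatric care, so modest inflation is plausible but an artefact of that size is unlikely.

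Assay error matters mainly for the baseline. A false-positive rate of roughly 1% would account for half the summer value, but a steady background cannot create an eight-point climb, and the plate calibrators and controls make major drift unlikely. Missed recent infections and waning antibodies would tend to understate cumulative infection. Vaccination contributes almost nothing, because very few children were eligible before the survey ended.

The supported conclusion is that antibody prevalence among children attending these hospitals really rose, by about eight percentage points, consistent with infection during Germany's second and early third waves. About one in ten was seropositive by spring 2021, so the large majority still had no detectable anti-spike IgG. The summer 2% is not a precise infection rate, and the narrow bands describe sampling precision only, so applying the exact percentages to all German children would require assay correction and evidence of representativeness.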